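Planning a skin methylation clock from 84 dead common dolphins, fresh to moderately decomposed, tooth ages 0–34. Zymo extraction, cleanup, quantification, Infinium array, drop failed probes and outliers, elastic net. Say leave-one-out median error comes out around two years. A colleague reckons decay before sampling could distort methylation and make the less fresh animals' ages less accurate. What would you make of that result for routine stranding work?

The colleague's concern turns on what decay does to the quantity measured. After death, DNA fragments and microbial DNA accumulates, but methylation is a stable covalent mark, and the enzymatic activity that rewrites it soon stops. The array reads a ratio of methylated to total signal over short stretches, so moderate fragmentation mostly lowers both signals together. Badly degraded samples tend to show weak intensity and failed probes, which quality control catches. To add years of error, decay would have to shift many clock sites substantially while leaving the sample technically acceptable. That is unlikely in intact skin from fresh to moderately decomposed carcasses.

Moreover, the two-year error already includes the less fresh animals that passed quality control, each predicted without being used for training. A pooled median could conceal a small, poorer subgroup, but comparing residuals and exclusion rates by decomposition score, allowing for age, checks that with the existing data.

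A more likely limitation lies among the oldest animals. Tooth layers become harder to count, methylation changes more slowly, and elastic nets pull extreme predictions towards the middle. Old dolphins may therefore be underestimated by several years. This matters for longevity estimates, but much less for placing strandings in broad age classes across a 34-year range.

The result would support routine use on fresh to moderately decomposed common dolphins from this population, with decay unlikely to cause a material loss of accuracy within that range. About half of the estimates should fall within two years of tooth age, with wider uncertainty for old animals. Intact skin should be sampled, carcass condition recorded and the same quality thresholds retained. Advanced decomposition lies outside what was tested and would need separate validation.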